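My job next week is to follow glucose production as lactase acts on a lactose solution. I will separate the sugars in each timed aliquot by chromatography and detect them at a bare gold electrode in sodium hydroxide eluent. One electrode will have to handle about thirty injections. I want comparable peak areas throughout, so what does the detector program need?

My peaks will come from glucose oxidizing on the gold itself, leaving products that need clearing. Nickel-rich Pt/Ni electrodes in neutral solution fade with reuse and call for 60 s at −0.2 V versus Ag/AgCl after each scan, before changing solution. Mine is bare gold in sodium hydroxide, though, so I have no nickel to foul or reset, nor any local pH shift to reverse. I will use the normal repeating program of detection, a brief anodic cleaning pulse, and a reducing step to restore the gold.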